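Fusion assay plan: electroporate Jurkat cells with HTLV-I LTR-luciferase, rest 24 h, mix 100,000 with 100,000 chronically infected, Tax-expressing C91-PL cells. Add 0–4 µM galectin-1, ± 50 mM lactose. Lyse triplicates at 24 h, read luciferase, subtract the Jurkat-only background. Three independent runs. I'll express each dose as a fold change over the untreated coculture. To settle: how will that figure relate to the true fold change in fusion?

Your reporter responds to Tax, so I first wondered whether secreted Tax, vesicles or cytokines could activate it without fusion. Jurkat-only subtraction would miss this. If that signal were half your untreated value and stayed constant, a true threefold rise would read as twofold. However, free Tax is greatly diluted and enters cells inefficiently, and this LTR responds weakly to most cytokines, whereas fusion delivers a whole cell's Tax. At a rough 10% contribution, threefold would still read as 2.8-fold. New infection should also add little, since reverse transcription, integration and expression take up most of your 24 hours, while fusion begins within hours.

Saturation is the other consideration. With 100,000 cells of each type, partners would run short if a third had already fused without treatment, but I would expect a baseline of roughly a few to ten percent, leaving room for severalfold increases. Lactose exceeds galectin-1 more than 10,000-fold and is about a hundred times its dissociation constant, so competition should hold.

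Your figure should therefore be a reasonable approximation of the fold change in fusion, perhaps slightly compressed at the highest doses. Report it as relative fusion-dependent reporter activity, with lactose reversal showing carbohydrate dependence.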